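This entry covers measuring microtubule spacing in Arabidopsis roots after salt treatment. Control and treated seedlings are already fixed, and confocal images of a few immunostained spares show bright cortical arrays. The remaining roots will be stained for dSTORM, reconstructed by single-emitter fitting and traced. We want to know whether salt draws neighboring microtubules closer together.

Settle the secondary concentration before measuring any distances. At 1-10 µg/mL, out-of-focus glow and simultaneous blinks can merge or erase neighbors, however good the confocal image looks.

1. Keep roots whole, because freeze shattering can break microtubules. Digest walls lightly to admit antibodies, and reduce autofluorescence with 1 mg/mL sodium borohydride for 20 minutes.
2. Leave the primary at about 1 µg/mL, since the secondary affects precision most.
3. Test Alexa Fluor 647 F(ab')2 at 0.02, 0.04, 0.1 and 0.4 µg/mL for three hours at 37°C, then wash and postfix. This is the decisive step, because less dye reduces both background and overlap.
4. Record 20,000-30,000 frames just below the critical angle, with beads to correct drift.
5. Adopt the most precise condition with unbroken filaments, probably 0.04-0.1 µg/mL, for both groups. Missing stretches would inflate spacing.
6. Before tracing, verify that single filaments measure 50-60 nm across and that pairs about 70 nm apart separate. Other labs have had mixed success with these dilutions, so this check is required.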